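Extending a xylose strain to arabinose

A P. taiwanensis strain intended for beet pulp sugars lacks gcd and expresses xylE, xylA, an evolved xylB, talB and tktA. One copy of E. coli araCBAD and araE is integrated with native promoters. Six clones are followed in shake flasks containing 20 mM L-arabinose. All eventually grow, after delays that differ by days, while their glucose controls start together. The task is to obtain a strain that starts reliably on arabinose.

A quick diagnosis of insufficient uptake would send the redesign in the wrong direction. This host grows well with araCBAD alone, and araE impairs it even in single copy under native control. The late growth probably comes from mutants.

Before increasing expression, retest colonies from independent flasks and sequence the fast growers, looking for repeated inactivation of one gene. Rebuild the unevolved strain without araE and its promoter, and require both lag and rate to match those isolates. Because outcomes vary across laboratories, confirm the improvement under your own conditions.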